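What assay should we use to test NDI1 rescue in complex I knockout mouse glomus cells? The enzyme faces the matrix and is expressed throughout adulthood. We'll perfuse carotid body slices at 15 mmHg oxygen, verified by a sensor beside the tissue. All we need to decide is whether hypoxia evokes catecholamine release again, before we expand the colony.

Best answer: People often worry that oxygen leaking through tubing will weaken the stimulus, but your sensor covers that. You are also using a surrogate enzyme, which can revive an output while relocating the signals behind it. NDI1 turns the hypoxic drop in matrix ROS into an increase, probably by leaking electrons, and may well do so in your slices.

That would mislead someone claiming that the native pathway was restored. Your decision depends only on whether secretion occurs, and the answer is the same whichever signal triggers it.

Use standard carbon-fiber amperometry. Compare secretion before and during hypoxia in wild-type, knockout and rescued slices, and finish with high potassium to confirm that the cells can secrete.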